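"Nitric oxide doesn't matter here" would be my first reading of a snail neuron that ignores a nitric oxide donor inside its ganglion. I'd be wrong. The tissue releases its own, probably enough to saturate the response, and the donor works once that release is suppressed.

My other reading concerns a protein that dimerises around an iron–sulfur cluster. Purified without the cluster, it can be dimeric anyway, probably held by a contaminating metal, so the cluster's role is missed. Both starting conditions already resemble the treated one.

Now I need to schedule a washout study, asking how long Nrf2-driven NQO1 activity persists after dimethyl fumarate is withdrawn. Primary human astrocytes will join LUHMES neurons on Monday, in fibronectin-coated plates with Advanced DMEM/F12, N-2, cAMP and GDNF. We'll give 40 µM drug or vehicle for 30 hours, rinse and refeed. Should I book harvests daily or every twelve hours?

Either schedule assumes that the drug is the only stimulus, but a continuous background input would leave little rise and therefore little decay. The medium would be my ganglion, and the vehicle wells my supposedly empty dimer. With no gap at the first harvest, I might conclude that the effect fades within hours.

Advanced DMEM/F12-based neuronal medium really can raise astrocytic Nrf2 to an apparent ceiling, and the rise doesn't require neurons, cAMP or GDNF. I should expect no induction to follow, however densely I sample.

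With the ingredient unknown, I have no source to inhibit or chelate. I'll try a different base before trimming supplements. Astrocytes alone will get the 30-hour treatment or vehicle in Neurobasal/B-27, our planned medium and maintenance medium. If Neurobasal keeps the baseline near maintenance and remains permissive for induction, I'll confirm that the neurons differentiate and the co-culture responds, and only then book harvests.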